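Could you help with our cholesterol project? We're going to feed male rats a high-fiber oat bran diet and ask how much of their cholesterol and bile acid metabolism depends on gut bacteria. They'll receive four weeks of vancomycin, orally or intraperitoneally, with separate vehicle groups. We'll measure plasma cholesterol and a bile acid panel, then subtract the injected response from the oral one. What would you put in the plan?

Subtracting straight away could make bacteria look less important than they are. Repeated intraperitoneal vancomycin itself lowers secondary bile acids and hippuric acid in male rats, and that effect may or may not be microbial.

Sample feces from the injected group and its controls at baseline and near day 7. Test for vancomycin, preferably with fecal bile acids too. If you find drug or altered bacterial readouts, try another route and test again. If both are clear, subtract provisionally and confirm at week four. Should fecal testing be unavailable, present each route's vehicle comparison separately.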